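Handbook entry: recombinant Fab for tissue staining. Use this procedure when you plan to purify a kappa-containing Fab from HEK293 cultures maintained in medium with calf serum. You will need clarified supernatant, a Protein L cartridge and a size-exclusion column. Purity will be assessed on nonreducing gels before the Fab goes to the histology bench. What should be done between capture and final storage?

Despite the binding charts, Protein L capture of one tandem scFv from bovine plasma also yields bovine IgG, albumin–product complexes and a kappa-chain species running near 50 kDa. That species follows the monomer through size exclusion, so one peak does not prove purity.

Why does the carryover happen? Abundant IgG may be slightly retained by the resin, or the contaminants may travel on the product. The procedure is the same either way.

The behavior isn't established for Fabs or serum-containing cultures, so begin on a small scale.

1. Neutralize the eluate and exchange it into phosphate-buffered saline, pH 7.2, so that IgG can bind the next resin.
2. Pass a small portion over Protein G and keep the flow-through. In the plasma case, this removes most IgG.
3. Measure bovine IgG and Fab before and after, matched for dilution. Both matter, because Fabs can bind Protein G.
4. If IgG falls and Fab comes through, process the remainder likewise. Otherwise, omit this step.
5. Finish with size exclusion, which reduces albumin in the plasma case, and collect the monomer.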